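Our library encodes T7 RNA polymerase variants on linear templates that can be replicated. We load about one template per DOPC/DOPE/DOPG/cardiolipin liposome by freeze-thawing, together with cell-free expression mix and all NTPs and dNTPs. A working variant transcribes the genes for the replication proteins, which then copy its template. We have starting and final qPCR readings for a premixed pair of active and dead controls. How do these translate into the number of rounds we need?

Begin with the qPCR signal. A sample containing N copies reaches threshold when N × E^Ct equals a constant, where E is the amplification factor per cycle. Dividing final copies by initial copies therefore gives A = E^(Ct_start − Ct_end).

Each genotype grows by its own A, so one round multiplies the active-to-dead ratio by R = A_active/A_dead. After n rounds, an initial ratio r becomes roughly r × R^n.

R depends on the benefit staying with its producer. When an enzyme makes a free nucleotide needed for replication, that product can reach neighboring liposomes despite its charge, raising A_dead. Such a selection calls for about 30 mol% cholesterol and a mixing test with separately loaded populations.

Here, however, the enzyme makes RNA, which is translated into protein. Both are too large to cross an intact bilayer, and every liposome already has its nucleotides. Keep the present membrane and calculate R from the premixed controls, which also captures losses from co-encapsulation. Then solve n = ln(target ratio/r)/ln(R) and round upward.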